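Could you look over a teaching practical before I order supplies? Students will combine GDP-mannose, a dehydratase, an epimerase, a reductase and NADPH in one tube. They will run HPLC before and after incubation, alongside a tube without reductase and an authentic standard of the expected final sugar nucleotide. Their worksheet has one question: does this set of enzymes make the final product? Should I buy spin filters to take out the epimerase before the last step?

You can skip the filters. Trouble arises when people use shrinking peaks in an epimer mixture to decide which isomers a reductase accepts, since consuming one can lower the rest as well. Your worksheet asks only whether the coupled pathway makes its product. It makes no claim about substrate identity or product proportions, so the epimerase is harmless. Have students look for a new peak that matches the standard and is absent from the tube without reductase. Keep all three enzymes together and run the practical as written.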